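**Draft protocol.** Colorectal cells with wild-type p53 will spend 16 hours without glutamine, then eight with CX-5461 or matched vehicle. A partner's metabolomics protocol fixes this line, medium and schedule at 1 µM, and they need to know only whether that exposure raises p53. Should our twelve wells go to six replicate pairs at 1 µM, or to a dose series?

**Comments.** Solvent effects are the usual worry, and the matched vehicle handles them. More striking is the lone customary dose in altered cells, since an input below threshold can make reduced sensitivity look like inability. The membrane-linking complex CORVET, for example, seems inactive on a lipid recipe suited to a less demanding relative.

Without glutamine, 1 µM may indeed shift neither pre-rRNA nor p53, despite continued uL5/uL18 synthesis, while about 10 µM can shift both. But that misleads only someone inferring a blocked pathway. Your partner is asking about this exact exposure, so a flat result would be a true answer. Choose replication.

1. Deprive all twelve wells for 16 hours.
2. Give six vehicle and six 1 µM.
3. Harvest at eight hours and compare p53.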